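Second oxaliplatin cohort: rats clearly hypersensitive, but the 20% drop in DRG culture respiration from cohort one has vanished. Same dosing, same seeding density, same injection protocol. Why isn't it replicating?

My best bet is that the cultures differ between cohorts. Equal seeding density doesn't guarantee equal numbers of neurons at assay. In overnight adult rat DRG cultures, glia probably add little respiration but dominate the cell count, so a small shift in neuronal proportion between groups could easily hide 20%, as could selective loss of damaged neurons during dissociation. Count neurons in any saved images, or stain for beta III tubulin, and renormalize. Compare absolute control rates too, since lower controls would point to the prep or assay.

Next, check timing. The deficit may vary with days since the last dose and fade in culture, so match both intervals and assay within 24 hours. Check for changed enzyme, serum or FCCP lots as well. If the original drop was in maximal respiration, retitrate FCCP, because a suboptimal dose compresses differences.

The first result may also have been an overestimate, especially if wells were counted as replicates. Plot both cohorts with one value per rat and compare the effects and their confidence intervals. With few animals, 20% and zero can be statistically compatible, and hypersensitivity can occur without reduced respiration in cell bodies.

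For another cohort, process control and treated rats together, blinded and on the same plates. With 15% variation between animals, you need about ten per group to detect a 20% drop. If that shows nothing, try freshly isolated sciatic or saphenous nerve, since dissociation discards the axons where the deficit may lie.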